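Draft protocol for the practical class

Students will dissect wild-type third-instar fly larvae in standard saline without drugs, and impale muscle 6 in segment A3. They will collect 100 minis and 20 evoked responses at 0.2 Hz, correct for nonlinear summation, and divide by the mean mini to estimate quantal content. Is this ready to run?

Comments

Calibrating against a supposedly single object fails if the object is really a bundle. Gene delivery vectors, for instance, look oversized by light scattering when they clump.

The synaptic version requires spontaneous events that often contain several vesicles. That probably occurs at hyperexcitable mutant terminals, where minis can remain enlarged despite tetrodotoxin or calcium removal, and so make quantal content read low.

These larvae are untreated wild types, with nothing to make them hyperexcitable. Their minis are the textbook measure of one quantum, so the draft is ready.

1. Record the minis and evoked responses from the same cell.
2. Average each set, and correct the evoked mean for nonlinear summation.
3. Divide by the mean mini, and report the result as quantal content.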